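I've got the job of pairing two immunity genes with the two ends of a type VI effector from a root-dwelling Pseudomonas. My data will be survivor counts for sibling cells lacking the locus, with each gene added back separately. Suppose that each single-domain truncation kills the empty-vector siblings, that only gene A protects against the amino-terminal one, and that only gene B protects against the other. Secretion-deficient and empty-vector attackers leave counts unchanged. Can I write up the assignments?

When would siblings mislead me? They could if a domain left them unharmed, because an active domain can spare kin that lack its immunity gene. I would then check secretion and test it in another species.

Here, though, both truncations kill, the killing requires secretion, and each is stopped by a different gene. That leaves me no domain or immunity gene to explain, and no reason to build another prey panel. I'll assign A to the amino-terminal domain and B to the carboxy-terminal domain, and write it up.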